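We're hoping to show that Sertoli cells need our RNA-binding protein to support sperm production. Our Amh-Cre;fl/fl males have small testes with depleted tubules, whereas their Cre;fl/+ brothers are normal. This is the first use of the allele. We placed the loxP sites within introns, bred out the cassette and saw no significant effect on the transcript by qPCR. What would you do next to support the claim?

Two floxed copies can mimic a whole-body knockout without any Cre, even in a cassette-free intronic design with reassuring qPCR. Detectable RNA need not yield protein, and your controls' wild-type copy would hide the problem. Collect Cre-negative fl/fl males, stain their testes for the protein before the tubules empty, and compare later histology with both existing groups at the same age. Normal protein and tubules would support your claim. With milder depletion, assign only the difference to Sertoli deletion. With matching depletion, report a constitutive hypomorph whose site of action is unresolved.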